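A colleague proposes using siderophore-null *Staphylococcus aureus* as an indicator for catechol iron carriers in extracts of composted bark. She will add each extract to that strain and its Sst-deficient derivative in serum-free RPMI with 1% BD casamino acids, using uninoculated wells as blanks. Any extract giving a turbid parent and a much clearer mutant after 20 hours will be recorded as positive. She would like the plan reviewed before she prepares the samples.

A quick run could label even an empty extract as positive. This parent gets iron through Sst in the proposed medium without any supplement, whereas the mutant grows poorly, so the pattern she is looking for is there from the start. Uninoculated blanks cannot reveal it. The parent's head start could also conceal the benefit of a real carrier.

She should add inoculated wells with no extract and wells with excess FeCl₃ for both strains, and withhold iron using heat-inactivated horse serum. One recipe for this organism is 0.2% serum, with 200 µM norepinephrine as the reference catechol. She should settle on one lot of casamino acids and titrate the serum until both strains fail unaided, both grow with excess iron, and only the parent responds to norepinephrine.

Each strain's score is then its OD with extract minus its OD without, after blanking for the extract's color. I would approve the plan with these changes, counting an extract as positive when only the parent gains.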